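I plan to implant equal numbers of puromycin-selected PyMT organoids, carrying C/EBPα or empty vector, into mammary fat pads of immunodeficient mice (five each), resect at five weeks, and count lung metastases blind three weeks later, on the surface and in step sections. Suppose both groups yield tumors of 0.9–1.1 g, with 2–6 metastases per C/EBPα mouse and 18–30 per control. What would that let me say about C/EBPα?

If I follow a tumor cell, it recovers from selection and implantation, then has five weeks to grow, invade and enter the blood. Would a control cell simply have more neighbors shedding alongside it? Tumors of 0.9–1.1 g differ by about 20% at most, whereas the counts differ roughly sixfold, without overlap. With equal starting numbers and resection times, size cannot plausibly explain that.

Next, I wonder whether the cell still expresses C/EBPα, since it meets no puromycin in the mouse. Some cells may silence the construct, but that would tend to shrink the difference. Staining the primaries and lung lesions would show whether escapers account for the remaining metastases.

Once shed, the cell must survive the circulation, lodge, exit a vessel and grow for at least three weeks before I count it. A cell that arrives but stays dormant could be missed even in step sections, so my count reflects the whole journey.

I could say that C/EBPα overexpression reduces spontaneous lung metastasis roughly sixfold in this PyMT model, without appreciably changing primary tumor mass at resection. I could not yet say which step it blocks, or that endogenous C/EBPα does the same.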